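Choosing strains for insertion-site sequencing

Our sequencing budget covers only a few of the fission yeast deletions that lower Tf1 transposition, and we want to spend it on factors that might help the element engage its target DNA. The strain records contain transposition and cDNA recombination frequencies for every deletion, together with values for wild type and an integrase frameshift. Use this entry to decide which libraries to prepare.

1. Add several active-site integrase mutants, verified as stable and unable to integrate. The deletions encode intact integrase, which boosts recombination independently of catalysis, so selecting against the frameshift would spend libraries on earlier defects.
2. Remeasure all strains with one reporter in liquid culture, counting recombinants per viable cell, because patches conceal moderate losses.
3. Average the active-site values relative to wild type to get B, usually near two-thirds. This estimates what a pure integration block leaves. Use your own value, since few alleles support that expectation.
4. Shortlist deletions above a cutoff set just below B, allowing for allele and replicate scatter. Those matching the frameshift lack about a third of the expected signal and do not qualify.
5. Remove strains whose Gag or integrase is down twofold or more, because poor expression can survive the recombination filter.
6. Blot for mature cDNA to check synthesis, and confirm that a frameshift element lowers each finalist to the ordinary frameshift level, which ties its extra signal to integrase.
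7. Sequence the survivors as late-step candidates, since these filters cannot prove direct involvement.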